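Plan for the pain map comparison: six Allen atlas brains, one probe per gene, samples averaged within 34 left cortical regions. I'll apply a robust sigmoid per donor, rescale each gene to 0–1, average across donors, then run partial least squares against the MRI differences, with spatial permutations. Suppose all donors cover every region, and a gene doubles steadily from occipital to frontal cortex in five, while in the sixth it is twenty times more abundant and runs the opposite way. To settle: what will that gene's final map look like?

The outcome depends on what survives normalisation before the donors are averaged. A robust sigmoid applied to each gene across one donor's regions subtracts that donor's median and divides by a spread based on the interquartile range. A twentyfold multiplier cancels in this step, as does the equivalent additive offset on a log scale. Rescaling then leaves every donor spanning 0 to 1, with only the shape and direction of the gradient retained.

The obvious concern is that the high-abundance donor could dominate. That would happen with raw linear values, where its weight of twenty would exceed the other five combined and reverse the gradient. Here, normalisation comes first, so it contributes exactly one sixth. Complete regional coverage also means that this share is the same everywhere, with no steps caused by missing donors.

A second concern is that the sigmoid could flatten the gradient into two plateaus. A steady gradient has no extreme outliers, however, and its ends lie only about one interquartile range from the median. The transformation therefore gives mild compression at the ends and preserves the regional order.

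If f is the normalised profile of the five concordant donors, rising from 0 to 1, the sixth is approximately 1 − f. Their mean is (5f + 1 − f)/6, or 1/6 + 2f/3. In effect, the reversed donor cancels one of the other five.

The final map will rise smoothly from about 0.17 in occipital cortex, through about 0.5 midway, to about 0.83 in frontal cortex, with a gentle S shape. It follows the five-donor majority at two thirds of the full range, and the twentyfold abundance leaves no trace. Its correlation with the MRI map will be essentially what the five donors alone would give, and standardising genes before partial least squares would remove the reduction in amplitude too.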